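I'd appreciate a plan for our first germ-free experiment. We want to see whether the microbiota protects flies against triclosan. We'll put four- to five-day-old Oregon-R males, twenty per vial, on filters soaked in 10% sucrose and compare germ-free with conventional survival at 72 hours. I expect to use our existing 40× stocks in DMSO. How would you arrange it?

Your 40× stocks give 2.5% DMSO. Conventional flies tolerate that in this assay, but it kills germ-free flies without any triclosan, which would resemble the protection you're looking for.

Remake the stocks at 400× and use 25 µL per 10 mL, giving both groups 0.25%. Before adding triclosan, compare 0%, 0.25% and 2.5% over 72 hours, using three vials per level per group. If survival is good without solvent and equally good at 0.25% in both, proceed there; if 0.25% costs survival, go lower for both. Score triclosan against each group's own vehicle vials.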